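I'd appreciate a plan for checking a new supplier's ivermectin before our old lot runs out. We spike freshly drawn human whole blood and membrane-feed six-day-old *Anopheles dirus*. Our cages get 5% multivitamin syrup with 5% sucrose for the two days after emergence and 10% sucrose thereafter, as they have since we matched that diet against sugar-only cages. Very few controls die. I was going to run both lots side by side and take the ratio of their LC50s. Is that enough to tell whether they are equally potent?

Your side-by-side design is enough, provided the ratio is estimated precisely. Syrup becomes a problem when it stays in the cage until the pre-feed fast, which can push the *An. dirus* LC50 up by something like two thirds. Yours comes out after two days. That timing avoids most of the inflation and appears to help control survival, and you have already checked it locally. Leave the diet alone.

Nor does the meal need changing. Substituting plasma would reduce killing in this species, although it increases killing in *An. minimus*, but you are feeding fresh whole blood.

First, decide how large a potency difference you would accept. Make DMSO stocks of both lots at the same concentration, and dilute them in AB-positive plasma in amber glass. Choose a series spanning your colony's known response, and pilot it with the new lot.

On feeding day, split one blood donation between the lots and add one part of each dilution to 99 parts blood. Include a matching solvent control. Randomly allocate cups from a single cohort, and feed after 16–20 hours on water alone.

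Keep the engorged females on 10% sucrose, with new cotton every day. Have someone who does not know the lot assignments count deaths for ten days. Repeat the whole comparison with further cohorts and freshly prepared stocks.

For each lot, fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), in which C is the concentration in blood, b is fitted background mortality and h is the slope. Confirm that the slopes are similar, then divide the new LC50 by the old and calculate a confidence interval that allows for variation among runs.

Accept the lot if the interval lies within your chosen limits. If it lies wholly outside them, treat that as a real potency difference. If it straddles a limit, add replicates.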